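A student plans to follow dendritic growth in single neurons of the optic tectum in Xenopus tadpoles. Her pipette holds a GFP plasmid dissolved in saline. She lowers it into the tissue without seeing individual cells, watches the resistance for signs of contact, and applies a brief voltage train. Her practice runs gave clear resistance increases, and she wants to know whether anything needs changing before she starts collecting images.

**When does the pipette solution threaten this kind of labelling?**

In blind plasmid electroporation of mouse brain, saline can allow normal cell detection while yielding almost no expression. Potassium gluconate internal solution is the default there.

**Does that concern apply to her experiment?**

It does not, because she works in tadpoles, where saline is an established, effective vehicle for single-cell electroporation.

**What should she do next?**

She should keep her saline, electroporate with her usual tadpole settings, allow time for expression, and select animals with isolated fluorescent neurons for imaging.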